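When a reversed-phase water/methanol LC-MS separation is repeated in D2O/MeOD to count exchangeable hydrogens, it is natural to reuse the normal retention times for scheduling MS/MS and pairing peaks. That works for compounds eluting during a fast gradient, which typically move a few tenths of a minute or less. However, anionic surfactants with a polar head and long apolar tail that normally elute in the final methanol hold can elute up to about 10 min earlier, far outside their usual windows.

On a Kinetex C18 EVO column with 0.1% formic acid and a gradient ending at 13 min, these surfactants bunch into sharper, taller peaks near the gradient's end. This happens with alkylbenzenesulfonates, alkyl sulfates, dialkyl tetralin sulfonates and long-chain perfluorinated acids, and occurs in both standards and river extract.

Alkyl ether sulfates and secondary alkanesulfonates also sharpen, but their shift is less certain. Some compounds early in the hold stay put. Sulfophenyl alkyl carboxylates, which are polar at both ends and elute much earlier, show no large shift.

The cause isn't established. Isocratic elution may expose differences between normal and deuterated solvents that a steep gradient masks, although ionic impurities in the deuterated solvents could also explain the shift. Don't assume that shape rather than charge identifies the susceptible compounds. Whether the effect extends to cationic or nonionic surfactants, acetonitrile, or other columns, additives, solvent lots and matrices isn't established either, so late peaks need checking there too.

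1. For peaks within a fast gradient, start from the normal retention time with a 0.4 min window and check missing matches by hand.
2. Before scheduling late peaks, run dodecylbenzenesulfonate and a late-eluting neutral compound in both eluents, using unscheduled full scan and a long hold. Extract their predicted masses across the whole run to see how far each moves, and repeat this with each new MeOD lot.
3. If the surfactant moves earlier, first try acquiring and matching all late peaks from about 2 min before the gradient ends to beyond their normal retention times. Look first in the 3 min after the gradient ends. This window is an unvalidated starting point, so adjust it to your standards.
4. To locate shifted surfactants in samples, search the full-scan data by mass and follow the homologous series. In negative mode, acids with one exchangeable hydrogen, including these surfactants, keep their normal m/z because ionization removes the only deuterium.

When a late surfactant seems to be missing in D2O/MeOD, search earlier, back to before the gradient finishes, before concluding that it is absent.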